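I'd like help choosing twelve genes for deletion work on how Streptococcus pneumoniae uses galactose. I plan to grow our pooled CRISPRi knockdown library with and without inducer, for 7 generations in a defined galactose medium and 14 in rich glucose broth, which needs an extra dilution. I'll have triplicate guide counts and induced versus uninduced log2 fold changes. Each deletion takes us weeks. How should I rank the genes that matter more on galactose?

Give both media the same number of generations and the same dilutions before you rank anything. In a pooled pneumococcal CRISPRi library, log2 fold changes from 7- and 14-generation conditions do not scale linearly, so even a per-generation ranking could send you after the wrong twelve genes. Whether duration itself or medium and handling is responsible remains unsettled.

If the schedule is fixed, plot each guide's 14-generation value against its 7-generation value, marking guides with almost no reads. A straight line with slope near two lets you divide by generations. If only the marked guides bend away, treat their values as bounds and scale the others.

For any other pattern, harvest one medium at both durations with similar handling. If the mismatch disappears, suspect a medium or handling effect and keep it in the data. If it remains, rerun with matched generations or try cyclic LOESS, a smooth-curve alignment of samples that can also erase real global differences.

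Then rank by the difference between media. Accept correction-dependent candidates only once individual mutants or a matched screen confirm them.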